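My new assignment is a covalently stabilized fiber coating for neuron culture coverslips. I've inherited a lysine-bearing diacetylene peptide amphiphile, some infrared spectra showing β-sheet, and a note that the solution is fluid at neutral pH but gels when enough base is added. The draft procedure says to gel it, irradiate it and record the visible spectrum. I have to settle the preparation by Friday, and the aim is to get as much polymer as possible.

Base gels this peptide by removing charge, but that could cost me polymer. The reaction apparently needs a particular geometry, which tighter assembly may spoil. I'll irradiate 5 mM samples without added salt, spanning acidic through neutral to the gelling pH, and follow their spectra from half a minute to an hour. The largest area between 400 and 700 nm tells me where to refine, however fluid that sample is. The usual pH 7 starting point rests on thin evidence from acidic material, so my cationic peptide could peak elsewhere.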